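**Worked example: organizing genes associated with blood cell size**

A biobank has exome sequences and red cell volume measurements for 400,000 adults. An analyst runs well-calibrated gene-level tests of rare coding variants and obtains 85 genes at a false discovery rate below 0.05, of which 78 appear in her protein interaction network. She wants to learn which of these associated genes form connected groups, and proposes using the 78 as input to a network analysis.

Seventy-eight network genes already meet a conventional significance standard, so the analyst has an ample, well-supported input. Her proposal is sound.

Input selection needs special handling when a few hundred subjects yield only a handful of discoveries. Because HotNet2 mostly filters the genes it is given, a strict cutoff then leaves it little to work with. In that setting, one relaxes the FDR to 0.5 and takes at least the top 20. Here there is no such shortage, and the question concerns the established associations. The danger of padding a list with weak candidates is also absent, since all 78 qualified on their own evidence and only a few should be false.

She should therefore keep the 0.05 cutoff, assign those genes heat equal to −log p, set other nodes to zero, and run HotNet2. As usual, she should present results at each of the four δ edge thresholds and indicate which groupings are stable. Associated genes that join no group, including the seven outside the network, belong in a separate table.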